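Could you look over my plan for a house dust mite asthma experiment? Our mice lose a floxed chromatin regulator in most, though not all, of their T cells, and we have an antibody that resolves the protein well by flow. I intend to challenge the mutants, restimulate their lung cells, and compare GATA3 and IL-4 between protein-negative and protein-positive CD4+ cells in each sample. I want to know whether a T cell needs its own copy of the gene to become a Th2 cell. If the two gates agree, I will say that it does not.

Your only reference cells come from mutant mice. Cells that escape deletion live among the deleted majority, and your two gates could agree because both respond badly.

This happens in mesenteric lymph nodes when Bcl11b is deleted with dLck-iCre and mice are infected with Heligmosomoides polygyrus bakeri. The CD4+ escapers have a Th2 defect much like that of the deleted cells, even though mutant cells have a cell-intrinsic defect. Whether that carries over to your gene or to asthma is not established, so your escapers need checking before they can serve as controls.

1. Add separate control mice to the first experiment, ideally carrying your Cre without the floxed allele. Give them the same allergen doses on the same days.

2. Stain all the lungs together. Compare control CD4+ cells, escapers and deleted cells for GATA3 level and for the share of GATA3-high cells making IL-4.

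3. Read escapers against control mice first. If they respond alike, your paired comparison is usable. If escapers respond worse, their agreement with deleted cells leaves your question open.

4. To resolve it, make mixed bone marrow chimeras. A workable arrangement is to give lethally irradiated CD45.1 hosts a 1:1 mix of CD45.2 mutant marrow and CD45.1/CD45.2 Cre-negative floxed marrow. Wait at least eight weeks before starting the allergen.

5. Exclude host cells, which carry only CD45.1, and separate the donors by their CD45 markers. In each mouse, calculate the percentage of GATA3+ IL-4+ cells among each donor's CD4+ T cells.

6. If the control donor's cells respond and the mutant cells lag, call the defect intrinsic, since both had the same surroundings.

Book the control mice now, and start breeding the marked donors so that they are ready if step 3 calls for them.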